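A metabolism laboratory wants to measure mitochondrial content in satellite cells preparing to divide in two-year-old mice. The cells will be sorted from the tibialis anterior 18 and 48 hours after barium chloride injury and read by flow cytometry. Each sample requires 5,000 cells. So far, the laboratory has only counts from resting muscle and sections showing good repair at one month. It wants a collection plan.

Begin by limiting the injury to 10 µL of 1.2% barium chloride. The reason follows from how cells reach the tube.

Let a muscle contain N satellite cells. A fraction s(V) survives an injection of volume V, and a fraction e of those is extracted. Before division begins, the yield is Y = N × s(V) × e. Uninjured muscle gives Y₀ = N × e. If extraction is comparable, Y ÷ Y₀ therefore estimates survival.

In young adults, s is about one-half at 10 µL and much smaller at 50 µL. The larger volume also delays division. Thus V sets both how many cells you measure and how far they have progressed. Pooling restores numbers but cannot undo the delay. Later expansion hides both effects, so repair at one month cannot justify the dose.

Each step now follows.

1. Hold V constant. Under anaesthesia with analgesia, use a microsyringe and 30-gauge needle, injecting lengthwise over about ten seconds while withdrawing. Pause before exiting.
2. Estimate Y ÷ Y₀ in a pilot at 18 and 48 hours, with uninjured mice of the same age. The later ratio may include new daughter cells.
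3. Separate s from e by counting Pax7-positive cells on sections, which need no extraction. Review delivery if far less than a third remains at 18 hours.
4. Inspect several levels for intact patches, whose resting cells dilute the signal. Adjust placement before raising V.
5. Calculate muscles per sample as 5,000 ÷ a conservative Y. A provisional 1,800 gives three, although old muscle may yield fewer cells.
6. Report Y beside mitochondrial content and Ki67 percentages, since both describe survivors only.

These expectations rest on sparse evidence in young mice, and 10 µL is not a proven optimum. Your pilot must establish the values for old animals.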